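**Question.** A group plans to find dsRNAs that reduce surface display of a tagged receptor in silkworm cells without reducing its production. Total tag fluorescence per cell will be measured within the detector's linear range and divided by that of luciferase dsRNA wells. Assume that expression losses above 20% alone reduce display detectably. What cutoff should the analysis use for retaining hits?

**Model answer.** Detector saturation might hide losses, but these readings are in the linear range.

The cutoff, however, will be measured from a treated baseline. If that baseline has already moved toward the outcome, every further change is underestimated. In rat glaucoma experiments, a sham thread around the eye can itself raise pressure, probably by slowly tightening, narrowing the gap between groups.

Were the luciferase wells at 85% of neutral, a seemingly cautious cutoff of 0.9 would admit losses of 23.5%. Expression artifacts would become "trafficking genes".

Sparse evidence from fly cells shows that non-targeting dsRNA can lower expression, perhaps through a lone off-target, so silkworm cells merit checking. First compare the control with untreated cells and an unrelated dsRNA in independent experiments. If they agree closely, 0.9 is reasonable. If only the luciferase dsRNA is low, replace it and apply the cutoff against the validated control.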